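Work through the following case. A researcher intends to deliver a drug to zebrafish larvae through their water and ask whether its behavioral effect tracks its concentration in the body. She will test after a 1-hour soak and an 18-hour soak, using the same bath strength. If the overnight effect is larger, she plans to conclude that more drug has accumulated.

Question 1. Must the longer soak leave more drug inside?

No. AB larvae aged 6–7 days in 5 mM sodium valproate reach a few percent of the bath concentration at 1 hour, yet contain about two-thirds less at 18 hours. Agreement between labs is incomplete, and her drug needs its own check. If it acts similarly, her conclusion would be backwards.

Question 2. Would a stronger overnight effect prove accumulation?

It would not. In those same AB larvae, 20 µM pteryxin suppresses seizure-like movement slightly better overnight, although its level is about a fifth lower.

Question 3. What should she do?

She should measure behavior and drug content at both times. Each soak needs three pools of six larvae, harvested at one age, washed identically and analyzed by liquid chromatography–tandem mass spectrometry calibrated in larval extract. Briefly dipped larvae reveal surface carryover, while final bath concentration, pH and health reveal a faulty soak. After correcting any faults and repeating, she should interpret each effect against the level measured at that time.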